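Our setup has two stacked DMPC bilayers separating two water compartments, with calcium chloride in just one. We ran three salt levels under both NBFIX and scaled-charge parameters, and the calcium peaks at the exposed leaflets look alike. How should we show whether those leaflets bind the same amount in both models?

Count the calcium ions within 0.325 nm of any phosphate or carbonyl oxygen, taking each ion once per frame. Average, divide by the number of lipids in the exposed leaflets, and plot against that compartment's bulk concentration, which is 55.5 M times the ion-to-water ratio at its center.

Matching peaks can conceal much weaker binding with NBFIX, because it discourages direct contact while hydrated ions linger at the same depth. Should you introduce phosphatidylserine, select its carboxylate oxygens as well, and leave open which model binds more.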